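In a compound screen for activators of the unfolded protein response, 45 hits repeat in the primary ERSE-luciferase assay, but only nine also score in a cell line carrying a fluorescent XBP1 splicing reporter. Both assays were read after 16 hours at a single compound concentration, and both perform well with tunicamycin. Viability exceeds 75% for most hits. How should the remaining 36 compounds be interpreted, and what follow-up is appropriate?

Treat the 36 as unconfirmed. ERSE mainly reports ATF6 activity, whereas XBP1 splicing reports IRE1, so some may be ATF6-selective. Reporter artifacts are probably more common, and differences in timing, potency or cell line could explain others.

1. Counterscreen with the same luciferase driven by a mutated ERSE or a weak constitutive promoter, and test purified enzyme. Luciferase inhibitors can stabilize the enzyme and paradoxically raise the signal. Deprioritize compounds that act independently of ERSE.
2. Retest survivors in both assays at about 0.1 to 30 µM for 4, 8 and 16 hours, since XBP1 splicing can be transient. Check viability and fluorescence interference alongside.
3. Measure endogenous targets by qPCR in one cell line: HSPA5 and HERPUD1 for ATF6, spliced XBP1 and DNAJB9 for IRE1, and DDIT3 and TRIB3 for PERK. This is the most decisive step, so include the nine double positives, vehicle and tunicamycin.
4. Confirm apparent ATF6 selectivity with fresh compound and ATF6 knockdown or Ceapin-A7, which should block the response.

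Drop compounds that induce no endogenous targets. Those activating all three branches are probably general ER stressors, which 75% viability at 16 hours does not exclude, while those with an ATF6-dependent response and little else are your selective leads.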